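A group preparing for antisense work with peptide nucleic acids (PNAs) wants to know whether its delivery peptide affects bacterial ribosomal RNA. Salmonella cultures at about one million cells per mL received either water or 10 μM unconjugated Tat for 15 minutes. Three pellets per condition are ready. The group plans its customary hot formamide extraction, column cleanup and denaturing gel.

A band's position reflects the RNA that was in the cell and anything that happened to it during preparation. Comparing lanes therefore reveals biology as long as extraction affects treated and control cells alike.

That condition can fail when cells have received Tat linked to PNA. Hot formamide then gives 23S and 16S bands of altered apparent size despite cleanup, and lysozyme lysis is needed to avoid the artifact. These cultures, however, received unconjugated Tat, which is not associated with that shift. No sample contains a conjugate, so the customary extraction is appropriate. Its steps follow from what the comparison requires.

1. RNA must be released while nucleases are suppressed. Working in a fume hood, resuspend each pellet in 95% formamide, 18 mM EDTA, 0.025% SDS and 1% 2-mercaptoethanol, and heat at 95°C for 7 minutes.
2. Debris would clog the column. Spin at 16,000 × g for 5 minutes at room temperature and keep the supernatant.
3. Cleanup determines which lengths are recovered. Purify all six samples identically, using miRNeasy columns with 60% ethanol if short RNAs matter.
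4. Band intensity depends on loading. Measure the concentrations and take the same amount from each sample, between 60 and 100 ng.
5. Folding affects migration. Heat the aliquots in denaturing loading buffer, separate them on 6% polyacrylamide containing 7 M urea, and stain with SYBR Gold.
6. Handling varies between tubes. Compare 23S and 16S across all replicates before drawing a conclusion.

The gel can then be read in the ordinary way. Sharp, aligned bands mean that Tat caused no rRNA breakdown detectable by this assay under these conditions. Consistent loss of full-length bands with new fragments in treated lanes would suggest degradation associated with treatment, while deterioration in both groups would point to handling. The group can proceed as planned.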